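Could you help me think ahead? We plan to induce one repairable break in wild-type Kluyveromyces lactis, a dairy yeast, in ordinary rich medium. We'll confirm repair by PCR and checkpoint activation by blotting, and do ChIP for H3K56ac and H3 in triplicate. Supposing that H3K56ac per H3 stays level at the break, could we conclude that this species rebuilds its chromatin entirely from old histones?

Your inference runs from "it didn't accumulate" to "it never arrived". That holds only if the thing lasts long enough to be counted, since a short lifetime keeps levels low however much is delivered. People testing drugs that stimulate cellular recycling meet this when their marker, LC3, falls under an effective drug, because the recycling also destroys it.

In your cells, a new histone that has been deacetylated looks just like an old one. The error would therefore favour the very conclusion you propose, and I wouldn't draw it.

Saccharomyces cerevisiae gives a nearly level trace at a repaired break even with its checkpoint on, and the likely reason is swift erasure by sirtuins. It takes 25 mM nicotinamide to uncover a local rise, which then subsides. I only suspect the same of your species. Split the culture, give half nicotinamide ahead of reassembly, and sample both densely around the time of repair, including an uncut locus. A rise confined to the treated break would support deposition followed by erasure. If that trace is level too, blot for bulk H3K56ac to check that the inhibitor works in your yeast before interpreting it.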